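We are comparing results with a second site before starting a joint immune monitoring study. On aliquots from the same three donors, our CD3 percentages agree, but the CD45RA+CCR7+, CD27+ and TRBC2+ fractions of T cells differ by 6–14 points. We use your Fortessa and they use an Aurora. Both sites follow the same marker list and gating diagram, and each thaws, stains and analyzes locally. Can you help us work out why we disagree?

The likeliest cause is gate placement on markers that the two sites resolve differently. CD3 separates cleanly, whereas CCR7, CD45RA, CD27 and TRBC2 can have dim or intermediate cells, so a shared diagram can still give different answers.

Start by exchanging existing files and having one person gate both sets, with scaling appropriate to each instrument. If the gap closes, agree on gating rules using FMOs and internal reference populations, or analyze centrally.

If it persists, compare reagents and handling. Match clones and, where possible, fluorochromes, then titrate locally. Agree on resting time, staining temperature and fixation, and compare viability. CCR7 is temperature sensitive, and some CD3 antibodies interfere with TRBC staining. Some TRBC2 clones, including SAM.2, can stain weakly and undercount. This varies between laboratories, so co-stain healthy cells with TRBC1 at both sites and choose a reagent that leaves few αβ T cells negative for both.

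To separate preparation from instrument effects, have each site stain and fix the same three donors, split the tubes, and run both sets on both cytometers the next day with matching single-stain controls. Differences that follow the staining site implicate preparation. Those that follow the cytometer call for checking Fortessa voltages and compensation, and Aurora reference controls and autofluorescence extraction.

Set acceptance limits beforehand, such as 3–5 percentage points, and include a shared frozen donor in every study batch. If you still cannot meet them, run those markers at one site.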